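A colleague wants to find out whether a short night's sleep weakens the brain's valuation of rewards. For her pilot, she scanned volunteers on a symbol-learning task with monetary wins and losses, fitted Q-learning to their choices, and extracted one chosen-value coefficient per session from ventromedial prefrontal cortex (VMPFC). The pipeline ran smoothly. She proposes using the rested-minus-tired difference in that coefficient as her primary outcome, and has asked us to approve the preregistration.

**Review**

The proposed outcome cannot yet be read as a change in valuation. Chosen value travels with confidence, which VMPFC activity also follows. If tiredness alters the confidence signal, her coefficient could shrink with value coding intact. Matching accuracy across sessions would not help, since equally accurate people can differ in how sure they feel.

She should amend the task so that every choice is followed, before feedback, by a rating of its probability of being correct, from 50% to 100%. After validating the learning model in both sleep states, she should z-score chosen value and confidence within participant and run, keeping wins and losses together. Both then modulate one cue regressor in one GLM, without serial orthogonalisation.

Using an independent VMPFC mask, she should test each coefficient against zero, compare the two, and then examine how each changes with sleep. The adjusted value coefficient becomes her primary outcome.

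A fresh pilot should check how strongly the predictors correlate, because heavy overlap will cost precision. Her conclusions may apply only to tasks that include ratings.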